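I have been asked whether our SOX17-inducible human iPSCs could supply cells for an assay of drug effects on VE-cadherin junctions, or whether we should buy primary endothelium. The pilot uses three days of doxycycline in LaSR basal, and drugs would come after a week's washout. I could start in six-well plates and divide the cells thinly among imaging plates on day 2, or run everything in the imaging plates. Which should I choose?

Doxycycline interfering with the drugs is the first thing colleagues will mention, but a week's washout answers that.

The choice looks like logistics, yet it changes what the cells experience while their fate is being decided. Handling at such a time is part of the treatment. If I judge a method by its most convenient version, I may attribute to the method a failure that belongs to the shortcut.

Here the shortcut is staying in one plate. I couldn't have reasoned out the direction, but SOX17 cultures left alone in LaSR basal can come out below 5% VE-cadherin-positive, while sparsely replated ones approach half. A passage alters density, contacts, matrix and ROCK inhibition together, and may select cells, so the explanation remains open. Not every line needs it either. Even so, the one-plate route could have me declaring a usable line useless and buying cells for years.

I will start in six-well plates. On day 2 I will lift the cells with Accutase and seed imaging plates coated with laminin-511 fragment at about 18,000 cells/cm², in 5 µM Y-27632, with doxycycline still at 500 ng/mL or more. A few undisturbed and uninduced wells will show what the transfer contributes. If we want CD31 as well, I can later add 25 ng/mL FGF2 from day 2, but I cannot count on it to replace the passage.

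The base medium needs the same scrutiny, given that ETV2 can rise from about 30% conversion in LaSR basal to over 90% in plain DMEM/F12. SOX17 may have other tastes, so before recommending any purchase I will compare those two and mTeSR, with and without the transfer.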